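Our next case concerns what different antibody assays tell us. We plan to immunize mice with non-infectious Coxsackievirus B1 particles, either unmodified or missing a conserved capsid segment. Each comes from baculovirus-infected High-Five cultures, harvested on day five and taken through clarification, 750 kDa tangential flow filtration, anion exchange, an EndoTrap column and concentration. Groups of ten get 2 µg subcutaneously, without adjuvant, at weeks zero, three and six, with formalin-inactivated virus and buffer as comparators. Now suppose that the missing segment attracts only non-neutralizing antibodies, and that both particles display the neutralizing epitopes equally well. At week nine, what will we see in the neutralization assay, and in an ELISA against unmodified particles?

We would expect the two particle groups to have similar neutralizing titres, because the neutralization assay detects only antibodies that block infection, and both particles present those targets equally well. The ELISA detects binding whether or not it blocks infection. Mice given the modified particles will lack antibodies to the deleted segment, so their sera have fewer targets on the plate.

We might wonder whether residual baculovirus, DNA or endotoxin could act as an unintended adjuvant, especially since we add none ourselves. To upset our comparison, one preparation would have to carry substantially more stimulatory material than the other. Both, however, come from the same cells, are harvested on the same day, pass through the same purification and are given at the same dose. Anion exchange and EndoTrap reduce the contaminants, and whatever remains should raise both responses similarly. That might affect absolute titres, but it cannot generate antibodies to a segment that is absent.

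Our first expectation therefore holds. At week nine we should see **comparable neutralization in the two particle groups, with lower ELISA binding in the modified group**. The gap will reflect the segment's share of the binding response, and will be slight if that share is small. Inactivated virus should give positive results in both assays, while the buffer group stays at background. We can lose binding antibody without losing neutralizing activity.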